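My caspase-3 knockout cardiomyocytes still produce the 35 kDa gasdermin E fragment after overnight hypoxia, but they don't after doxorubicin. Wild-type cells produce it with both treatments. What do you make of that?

Doxorubicin needs caspase-3 to cleave gasdermin E, whereas hypoxia apparently recruits another protease. I'd look first at caspase-8. Hypoxia acidifies cells, and its normally weak cleavage at caspase-3's site improves around pH 6.5, though this route is unproven in cardiomyocytes. Caspase-7 (normally inefficient), calpains or cathepsins could also give a similarly sized fragment.

Repeat hypoxia in the knockouts with vehicle, 20 µM Q-VD-OPh or 20 µM E-64d, and measure intracellular pH. If Q-VD removes the band, knock down each candidate caspase. If E-64d does, pursue calpains and cathepsins. Harvest promptly, including floating cells, to limit reoxygenation effects. Test direct cleavage with purified caspase-8 at pH 7.4, 7.0 and 6.5.

Confirm the band's identity by gasdermin E knockdown, and use the D270A mutant to test whether cleavage occurs at the usual site. Measure LDH release with and without that knockdown too, since a fragment of the right size doesn't necessarily form pores.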